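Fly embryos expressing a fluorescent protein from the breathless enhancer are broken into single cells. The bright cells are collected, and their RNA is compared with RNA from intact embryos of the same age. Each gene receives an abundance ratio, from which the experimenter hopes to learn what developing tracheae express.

Suppose trachea supplies fraction f of embryonic RNA and p of sorted RNA. An exclusive marker's abundance scales with those shares, giving enrichment p/f. With f near 0.1, pure cells give tenfold. But sorting selects brightness, and breathless also labels midline, amnioserosa, lateral ectoderm and endoderm, each lowering p. Subtracting midline leaves three contaminants. Trachealess may reach only twofold, although expression elsewhere and measurement compression also depress it. Therefore, measure qPCR ratios for every labelled tissue, and validate a narrower label if the others match trachea.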